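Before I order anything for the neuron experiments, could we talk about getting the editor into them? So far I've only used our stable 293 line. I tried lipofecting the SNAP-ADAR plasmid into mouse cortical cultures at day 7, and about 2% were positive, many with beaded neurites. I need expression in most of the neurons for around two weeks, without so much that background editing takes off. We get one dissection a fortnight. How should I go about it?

I'd use lentivirus with a human synapsin promoter, which transduces most neurons and lasts well beyond two weeks. The beading suggests lipofection toxicity.

- Use concentrated virus at day 3 to 4, change half the medium the next day, and allow about a week for expression.
- On one dissection, compare MOIs of 1, 3 and 10. Stain with a fluorescent SNAP substrate and MAP2, then choose the lowest dose covering most neurons.
- Start with wild-type deaminase, since hyperactive E/Q variants raise background, and check editing without guide.

AAV1 or AAV-DJ is a good alternative if you'd rather buy virus or avoid integration. Tet-on helps if background accumulates. Test the virus on spare neurons, as synapsin is weak in 293 cells, and pilot guide delivery too, since it needs separate optimization.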